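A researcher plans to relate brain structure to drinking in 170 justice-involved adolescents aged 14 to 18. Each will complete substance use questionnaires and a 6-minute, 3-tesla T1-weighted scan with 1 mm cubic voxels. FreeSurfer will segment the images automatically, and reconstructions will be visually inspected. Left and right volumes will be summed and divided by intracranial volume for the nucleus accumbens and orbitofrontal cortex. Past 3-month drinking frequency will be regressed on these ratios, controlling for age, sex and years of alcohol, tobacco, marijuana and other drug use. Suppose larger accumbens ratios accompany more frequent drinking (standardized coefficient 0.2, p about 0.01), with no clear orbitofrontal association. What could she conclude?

The first thing I'd consider is head motion, since adolescents who drink more may also be more impulsive and move more in the scanner. Motion can bias automated volumes even in scans that pass inspection. However, it generally reduces apparent grey matter, so it would more readily hide a positive association than create one. To explain this result, it would have to enlarge the accumbens estimate systematically in frequent drinkers, which seems unlikely. The accumbens is also small and has indistinct borders, but random segmentation error would mostly weaken the coefficient.

The ratio deserves a thought too. Regional volumes don't scale exactly in proportion to head size, so smaller heads tend to have larger ratios. For that to produce a coefficient of 0.2, head size would need a substantial relationship with drinking after adjustment for age and sex. Nothing here suggests one, and refitting with raw volume and intracranial volume as a covariate is an easy check.

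The real limit is timing. A larger accumbens could precede frequent drinking, follow it, or share a cause with it, such as developmental stage or reward sensitivity. Adjusting for years of use doesn't establish the order, although it leaves the association meaningful as a comparison between adolescents with similar durations of use.

She can conclude that, in these justice-involved adolescents, larger accumbens volume relative to head size is modestly associated with more frequent self-reported recent drinking, after the stated adjustments. One standard deviation in the ratio corresponds to about 0.2 standard deviations in frequency, with a rough 95% interval of 0.05 to 0.35, and the result survives correction for two regions. The orbitofrontal result is a lack of clear evidence, which neither excludes a small association nor shows that the regions differ. Whether accumbens size predicts later drinking would need longitudinal data.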